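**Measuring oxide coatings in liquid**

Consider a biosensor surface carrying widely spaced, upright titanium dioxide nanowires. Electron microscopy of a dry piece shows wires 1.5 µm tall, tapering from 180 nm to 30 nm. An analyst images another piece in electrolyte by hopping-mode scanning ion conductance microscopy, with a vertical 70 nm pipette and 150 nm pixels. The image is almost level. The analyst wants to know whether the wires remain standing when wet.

Each pixel records where the descending pipette's current fell to a setpoint. Surfaces facing the aperture restrict current strongly, whereas walls alongside it barely do. Tip convolution predicts broad, full-height peaks only because it assumes that every surface stops the pipette.

Check detectability first. For height H, the wall angle from vertical is arctan[(base width − tip width)/(2H)], here about 3°. With an apex smaller than the aperture and well below the pixel spacing, standing wires can give a level image. Finer pixels sample the apex better but leave the walls equally hard to sense.

Incline the pipette and its hopping axis so that they face the walls more directly. At θ = 33° above the substrate, hops must exceed H/sin θ, about 2.8 µm, and shadows extend H/tan θ, about 2.3 µm. Wires will resemble steps until the slope is corrected and height is calculated as w sin θ + u cos θ, where w points back along the pipette and u is perpendicular and upward.

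The limiting angle is unknown, so verify the settings on a known array and inspect it afterward for damage.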